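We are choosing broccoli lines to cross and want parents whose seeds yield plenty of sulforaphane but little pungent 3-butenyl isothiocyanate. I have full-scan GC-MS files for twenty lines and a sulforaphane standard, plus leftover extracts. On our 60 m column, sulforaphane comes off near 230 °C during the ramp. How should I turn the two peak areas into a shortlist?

A shortlist made now could reject good parents, because sulforaphane eluting that hot can decompose into 3-butenyl isothiocyanate inside the column. Plot m/z 113 across your standard's whole run. The loss shows as a broad hump before sulforaphane, even when the product's usual early peak is tiny.

Rerun with the oven held at 150 °C until sulforaphane is completely out, allowing extra time for your long column. Inject at 225 °C, split 20:1, and keep the transfer line hot, since cooling these cannot protect the column. The loss is poorly quantified, so compare both programs against an internal standard before ranking.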